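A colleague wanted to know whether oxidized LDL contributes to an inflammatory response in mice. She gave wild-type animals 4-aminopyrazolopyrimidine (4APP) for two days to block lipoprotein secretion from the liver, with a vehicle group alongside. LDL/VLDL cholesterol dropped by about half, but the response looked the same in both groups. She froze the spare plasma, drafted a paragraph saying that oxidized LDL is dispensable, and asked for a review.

The draft assumes that oxidized LDL (oxLDL) fell, but the cholesterol result establishes only that 4APP acted. Relative to vehicle, total oxLDL is approximately LDL concentration multiplied by oxidation per unit of LDL. In wild-type mice, oxidation of the remaining LDL can nearly double on this treatment. Since 0.5 × 2 = 1, both groups may have had the same exposure.

She should assay equal plasma volumes with E06, an antibody to oxidized phospholipids, and with anti-apoB, including native and oxidized LDL standards. Her frozen plasma is suitable if it received EDTA and antioxidants at collection. Depletion means a fall in oxLDL per mL beyond assay error and the spread among vehicle mice. E06/apoB belongs in a separate column, since it describes oxidation per particle.

If the total held steady, she needs to reduce oxidation too, for example by comparing 4APP with vehicle within Nox2-deficient mice. Evidence for the offset is limited to brief dosing in C57BL/6 mice, so her own plasma must decide. Until then, the claim should come out.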